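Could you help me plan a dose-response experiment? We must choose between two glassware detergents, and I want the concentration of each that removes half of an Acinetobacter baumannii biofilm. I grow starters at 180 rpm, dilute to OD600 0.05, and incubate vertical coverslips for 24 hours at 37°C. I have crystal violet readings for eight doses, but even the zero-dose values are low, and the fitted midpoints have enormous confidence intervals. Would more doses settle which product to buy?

Biofilm readings from A. baumannii reflect how the starter grew, even after dilution to a common OD. Unshaken starters give much more biomass on glass at 24 hours. Your midpoints depend on that untreated signal, which extra doses cannot strengthen.

Leave your starter stationary for about 24 hours at 37°C, mix, and dilute straight to 0.05. Because the gain is uncertain, first compare blank-corrected signals from at least three independent, age-matched cultures grown each way. If the static controls are strong and consistent, repeat both dose series using only static starters, then refit.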